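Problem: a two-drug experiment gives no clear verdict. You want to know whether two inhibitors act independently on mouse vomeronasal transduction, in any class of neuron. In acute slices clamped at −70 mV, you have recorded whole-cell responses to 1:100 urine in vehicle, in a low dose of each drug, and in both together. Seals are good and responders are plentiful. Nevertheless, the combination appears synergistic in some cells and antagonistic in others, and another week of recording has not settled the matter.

Currents evoked by diluted urine at this voltage are only a few picoamperes, so partial inhibition changes them by about as much as the recording noise. An interaction is a difference between such changes and is harder still to detect. Clamping at −100 mV enlarges the response only severalfold, while a different stimulus can enlarge it more than a hundredfold.

1. Switch to 17β-estradiol 3,17-disulfate (E1050). Dilute a DMSO stock to 10 nM in extracellular solution on the day, and equalize vehicle in all four conditions. The micromolar concentrations used for imaging are unnecessary.
2. Look for responders in the apical V1R layer, with calcium imaging if available. Allow for a yield between less than 1% and roughly 10%. This stimulus will not serve for basal V2R cells.
3. Deliver focal 5 s pulses at −70 mV. Expect an inward peak near 500 pA at about 5–6 s, of which a 20% block removes 100 pA.
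4. Establish that size in your own animals and pipette solution. The evidence for it is narrow and comes from mice missing one or both copies of the type 3 InsP3 receptor gene.
5. Repeat pulses in vehicle to determine recovery time, rundown and the coefficient of variation (CV). With n pulses per condition, keep CV × √(2/n) below 0.07 to resolve a 20% block. An interaction will usually need more repeats.
6. Record drug A, drug B and the mixture in the same neuron, varying the order and confirming washout each time.
7. Calculate each block as b = 1 − I(drug)/I(control), using that neuron's own control.
8. Compare the mixture's block with the independence prediction, 1 − (1 − bA)(1 − bB). Two 30% blocks predict 51%. Report the mean departure across cells with its confidence interval.

The outcome describes the whole pathway, since either drug could act at the receptor, TRPC2 or a downstream channel.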